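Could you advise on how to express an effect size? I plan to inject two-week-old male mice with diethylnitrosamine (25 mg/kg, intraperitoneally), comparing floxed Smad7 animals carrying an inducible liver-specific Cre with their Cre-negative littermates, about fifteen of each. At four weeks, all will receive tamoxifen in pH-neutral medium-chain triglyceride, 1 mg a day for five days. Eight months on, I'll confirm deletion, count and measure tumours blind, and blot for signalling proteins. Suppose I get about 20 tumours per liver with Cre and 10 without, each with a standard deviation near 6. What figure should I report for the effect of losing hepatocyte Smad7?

I'll follow a hepatocyte through this. At two weeks it is in a growing liver, where it activates diethylnitrosamine and fixes some of the damage as mutations. Smad7 should still be intact in both groups, so initiation should be comparable. At four weeks tamoxifen activates Cre, and the cell and its descendants then spend eight months without Smad7. The comparison therefore concerns how initiated cells develop into tumours.

Could the injections distort that? Tamoxifen has oestrogen-receptor effects in liver, which matter in this sex-sensitive model, and the triglyceride is metabolised there. However, both groups receive the same five-day course. These exposures could shift the baseline, but I see little reason for them to create a twofold difference between littermates.

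Only one group experiences active Cre, which can cause some DNA damage. To explain the result, a brief pulse would have to add as many tumours as the carcinogen produced in the controls. That seems unlikely, although Cre-positive mice without floxed alleles would test it formally. I also consider cells that escape deletion. They would most likely dilute the effect, and the planned deletion check, ideally including tumours, will show whether that matters.

For the arithmetic, the difference is 10 tumours, with a standard error of 6 times the square root of 2/15, or about 2.2. The ratio is 2.0, with a standard error of about 0.17 on the log scale.

I would report that deleting hepatocyte Smad7 after initiation doubled tumour number, with a ratio of 2.0 and an approximate 95% confidence interval of 1.4 to 2.9. Alongside it, I would give the absolute increase of 10 tumours per liver, with an interval of roughly 5.5 to 14.5. For the final intervals I would use a negative binomial model, since these counts vary more than a Poisson model allows.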